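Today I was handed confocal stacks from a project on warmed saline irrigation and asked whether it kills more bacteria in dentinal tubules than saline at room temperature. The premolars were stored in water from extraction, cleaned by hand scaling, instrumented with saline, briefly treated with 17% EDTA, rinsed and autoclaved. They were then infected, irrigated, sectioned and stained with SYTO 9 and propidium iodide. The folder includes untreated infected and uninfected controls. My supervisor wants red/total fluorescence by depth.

First I check everything that touched this dentin, because that decides how I read red. Sodium hypochlorite degrades collagen, particularly in combination with EDTA, and the damaged matrix can stain red with no bacteria present. That glow weakens away from the canal and passes for a killing gradient. Had hypochlorite been used for storage, cleaning, shaping or treatment, I would expect the ratio might run high.

The record here runs from extraction to staining, and it contains no hypochlorite. Both treatments are saline, and brief EDTA alone gives me no reason to suspect that artifact. The usual analysis is appropriate.

I will take ordinary background from the uninfected controls already in the folder, apply the same thresholds throughout, and calculate red/(red + green) in each depth band. The untreated infected roots give me the baseline share of membrane-damaged cells. Then I will compare the two temperatures at matching depths and root levels, with a random intercept for tooth. I need no additional specimens, so I can start on the stacks this afternoon.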